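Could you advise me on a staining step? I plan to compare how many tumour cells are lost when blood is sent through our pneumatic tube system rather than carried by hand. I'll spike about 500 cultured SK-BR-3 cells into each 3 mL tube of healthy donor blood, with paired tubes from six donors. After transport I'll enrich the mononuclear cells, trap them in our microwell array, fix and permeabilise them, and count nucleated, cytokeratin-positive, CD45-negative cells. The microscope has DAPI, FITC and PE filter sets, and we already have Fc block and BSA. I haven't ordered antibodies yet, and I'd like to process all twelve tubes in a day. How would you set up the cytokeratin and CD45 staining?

Each 3 mL tube should yield roughly three to six million mononuclear cells, against at most 500 tumour cells. If just one leukocyte in ten thousand were misclassified, the false counts would rival your spike. The staining therefore needs to mark leukocytes very reliably.

SK-BR-3 cells are large and rich in cytokeratin, so they should be easy to see with a green dye. That leaves the brighter PE for CD45, where a weak signal could turn a sticky leukocyte into an apparent tumour cell. A false count then requires both stray cytokeratin staining and missed CD45, which should be rare.

Would an unlabelled primary and a secondary antibody do better? Amplification helps with scarce targets, but both of yours are abundant. It would add an incubation and several washes, and losing even a few percent of the cells at each wash could rival the transport effect. Direct conjugates also make twelve samples in a day more manageable.

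Antibody supply should be adequate. Five million cells with around a hundred thousand CD45 molecules each bind roughly a tenth of a microgram, below a usual test amount. Your Fc block and BSA should handle most nonspecific binding. Methanol can damage PE and some epitopes, but formaldehyde followed by mild detergent avoids that problem.

Two risks remain. Bright green signal can leak into the PE channel and make tumour cells look CD45 positive. Transport might also increase the carryover of granulocytes, which have dimmer CD45 and can fluoresce green. Pairing donors would not cancel that difference.

I would order Alexa Fluor 488 pan-cytokeratin covering keratins 8, 18 and 19, and PE anti-CD45, clone HI30. Fix in 4% formaldehyde for ten minutes, permeabilise briefly with 0.1% Triton, and block. Apply both antibodies with DAPI from one master mix for about an hour in the dark, wash gently, and image at fixed exposures. I am confident that this ordinary approach suits your comparison. Beforehand, run SK-BR-3 cells alone to set the PE cutoff above any leakage, and run unspiked blood sent through the tube system to confirm that false counts are near zero.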